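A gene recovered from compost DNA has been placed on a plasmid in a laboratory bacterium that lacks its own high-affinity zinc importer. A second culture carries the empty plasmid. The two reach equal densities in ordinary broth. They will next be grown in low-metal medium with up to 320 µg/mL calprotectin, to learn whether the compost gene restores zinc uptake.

Run the main titration with 25 µM manganese and leave zinc out. This follows from how yield arises: cells multiply until a required nutrient becomes unavailable. A working zinc importer raises yield only if that nutrient is zinc. Calprotectin also removes one manganese per heterodimer, so in uniformly metal-poor medium both cultures may stop at the same low density. Preventing this requires manganese above 320/24, or roughly 13 µM, while adding zinc would erase the importer's advantage. Reports from different groups disagree, so try several manganese levels in your host first.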